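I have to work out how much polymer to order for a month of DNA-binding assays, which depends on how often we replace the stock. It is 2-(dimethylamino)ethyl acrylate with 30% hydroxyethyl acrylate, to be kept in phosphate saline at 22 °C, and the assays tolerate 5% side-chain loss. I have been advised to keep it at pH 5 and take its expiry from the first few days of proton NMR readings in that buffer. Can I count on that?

Yes. Those readings capture the fast opening phase of hydrolysis and the real protection from acid, which is only about tenfold relative to pH 7.4. Base catalysis would promise me 250-fold, and I would order far too little. My limit is −ln(0.95)/k1, where k1 is the initial slope of −ln(1 − fraction lost) against time at pH 5. I expect roughly three days, though such small losses are hard to measure. I'll order for ten batches plus spares, and replace them sooner unless a held sample shows under 3% loss, leaving two points for NMR error.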